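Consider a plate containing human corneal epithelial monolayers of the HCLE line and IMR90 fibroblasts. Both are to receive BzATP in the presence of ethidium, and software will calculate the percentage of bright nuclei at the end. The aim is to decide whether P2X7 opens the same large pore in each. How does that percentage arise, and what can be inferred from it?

A nucleus is scored positive when enough dye has accumulated to cross a detection threshold. In a simple model, dye enters at a steady rate r after a delay d. If detection requires an amount Q, the cell turns positive at t = d + Q/r.

An endpoint count records only whether t falls before the final image. Early and late cells score alike, so recovering the difference requires watching onset.

The rate r also depends on the dye. Crossing the threshold with ethidium does not imply crossing it with the larger TO-PRO-3. Since the canonical pore should admit both, claiming it requires measuring both.

These distinctions matter in HCLE monolayers. They reach about the same ethidium-positive fraction as fibroblasts, but start later, and TO-PRO-3 remains undetectable while entering most fibroblasts. A truncated receptor might prevent large pores from forming, or ordinary pores might be too scarce. Either would lower r, so neither timing nor the dye mismatch distinguishes them.

The procedure follows from this reasoning.

1. Put ethidium and TO-PRO-3 in separate wells of each cell type, so that each dye is measured independently.
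2. Include vehicle and selective antagonist wells, because brightness alone doesn't identify the route of entry.
3. Add 100 µM BzATP and image continuously for 20 minutes at 37°C and 5% CO2.
4. Record first uptake and percent positive among attached cells. Shedding cells admit TO-PRO-3 even when the monolayer does not.
5. Troubleshoot unless fibroblast uptake of both dyes is antagonist-sensitive. That result in the epithelium supports the pore, while uptake that resists the antagonist cannot be assigned to P2X7.
6. If only ethidium appears, stimulate longer or more strongly with the same controls. Slow entry could then reach Q, but continued darkness cannot exclude scarce pores.

Where the mismatch remains, describe it as ethidium uptake with no detectable TO-PRO-3 entry at the stated dose and time, and stop short of calling the pore present or absent.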